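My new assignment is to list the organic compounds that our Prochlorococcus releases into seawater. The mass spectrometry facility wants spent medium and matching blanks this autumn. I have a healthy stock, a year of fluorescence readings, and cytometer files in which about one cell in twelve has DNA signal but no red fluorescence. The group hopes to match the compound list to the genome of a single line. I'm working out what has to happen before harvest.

Those nonfluorescent cells will consume some compounds and release others, so harvesting now would describe a community. I need a bacteria-free clone first. Liquid dilution seldom delivers one because solitary cells miss their heterotrophs, and pour-plate colonies often bring contaminants along.

I'll therefore put live Alteromonas, at 100,000/mL, inside 0.3% agarose made with seawater, Pro99 nutrients, 6 mM bicarbonate, and 1 mM fresh sulfite. A 0.2 µm filter, added at the last moment, will hold my cells apart from them while letting chemicals through. Onto it go 10 µL drops at 125 cells/mL, with 250 and 500 as backups. Complete drying before sealing matters most, since any puddle lets stray bacteria swim and multiply.

I'll allow six weeks. Around 1.25 colonies per dilute drop would support single founders, while far fewer would weaken that claim. I'll screen many picks in marine broth and by SYBR staining, then stain the actual harvest flasks too.

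Prochlorococcus strains quite often resist this treatment, so I'll keep a second helper ready and delay booking the instrument.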